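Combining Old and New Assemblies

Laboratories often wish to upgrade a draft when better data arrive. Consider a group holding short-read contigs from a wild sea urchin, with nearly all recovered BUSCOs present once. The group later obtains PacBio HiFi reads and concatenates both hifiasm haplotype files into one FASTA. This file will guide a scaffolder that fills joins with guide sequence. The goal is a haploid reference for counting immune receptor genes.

A file containing both haplotypes of a diploid represents most loci twice. A scaffolder that borrows its sequence can therefore place two alleles at two addresses. Judge the likely outcome by the most redundant input, even when it serves only as a guide. Here, many or most complete BUSCOs could emerge falsely duplicated, and receptor families would seem enlarged.

The proper guide is one haplotype or pseudo-haplotype from one individual. Choosing a single file is only the start, because allelic fragments, called haplotigs, may persist within it. Count its duplicated BUSCOs, map the animal's reads to find stretches at half depth, and compare its length with a k-mer estimate from that animal, ignoring scaffolds below 250 bp. Where these reveal haplotigs, run Purge Haplotigs and measure again before scaffolding. Copies supported by read depth should stay.

How much redundancy transfers is not well established for different scaffolders, so compare BUSCO scores for input and output. Score the annotation too, at one isoform per locus, since it can expose duplication that genome mode misses.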